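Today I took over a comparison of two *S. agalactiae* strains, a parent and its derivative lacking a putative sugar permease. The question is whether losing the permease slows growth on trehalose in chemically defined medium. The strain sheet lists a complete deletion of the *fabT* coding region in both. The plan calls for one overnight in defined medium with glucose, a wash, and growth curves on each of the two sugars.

The overnight makes me pause. When wild-type cells of this species spend even one to three cultures in defined medium, mutants of the fatty acid synthesis repressor FabT can build up, and two strains may end up differing in more than the intended gene. With an intact repressor, I would grow the starters in Todd Hewitt, switch media at the last moment and sequence the locus from the measured populations.

But both of these strains already lack the whole coding region. There is no functional copy to lose, so new *fabT* mutants cannot overtake either culture, and there is nothing at that locus to monitor. The comparison is also between matched backgrounds, and nobody is asking for a wild-type rate.

I will keep the overnight as planned, using three separate colonies of each strain. Tomorrow I will wash away the glucose, inoculate trehalose, glucose and no-sugar wells at equal densities, and take rates from the straight portion of each log plot. My report will list lag separately and give the full genotypes.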